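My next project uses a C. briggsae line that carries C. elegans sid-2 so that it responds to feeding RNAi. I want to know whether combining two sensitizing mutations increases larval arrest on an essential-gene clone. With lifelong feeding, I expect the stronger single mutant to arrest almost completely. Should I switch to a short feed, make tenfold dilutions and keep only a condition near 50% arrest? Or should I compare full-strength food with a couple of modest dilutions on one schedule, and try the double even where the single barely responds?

The second option is better. In C. elegans lin-35 mutants, cel-1 arrest falls from nearly complete to about 5% with a 2:1 RNAi-to-vector mixture fed to adult mothers for 24 hours. Roughly half of the doubles with hpl-2 or lin-61 still arrest. I can't assume that ratio transfers to my species and clone, but it gives me two risks to check: tenfold steps could skip the useful range, and a 50% rule could reject a good condition.

Dilution probably contributes to that drop, though the shorter, later feeding may explain much of it. So I'll hold the short schedule fixed and put my sensitive single on 100%, 67% and 25% RNAi culture and vector alone, using OD600-matched cultures.

If arrest collapses between 100% and 67%, any adjustment belongs in fine steps there. If both stay high, I'll dilute more widely or shorten exposure. If even 100% is weak, I'll feed that food from the parents' L1 stage. Near-complete arrest would then implicate the schedule, while another failure would send me to the clone and plates.

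Once both singles are well below saturation, I'll test the double, even with a baseline of a few percent.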